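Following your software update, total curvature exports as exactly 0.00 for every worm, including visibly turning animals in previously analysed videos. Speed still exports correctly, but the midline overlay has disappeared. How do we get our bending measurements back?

The missing overlay suggests that midlines are no longer being computed or loaded, and that the export is writing zero in place of missing values. Speed only needs the worm's centroid, so it would survive. Your original videos should still contain everything needed to recover bending.

First copy your projects, settings and earlier exports, and avoid saving over old analyses. Then analyse a short, previously successful clip in a new project, checking these possibilities in order (the exact option names depend on your version):

- The update may have switched off midline fitting. Look for a skeleton, posture or shape option, or a centroid-only tracking mode. Enable full posture analysis and reprocess, since exporting again won't create missing midlines.
- Old projects may not be loading properly. If the fresh analysis works with no changes, recreate your settings in a new profile and reprocess the videos.
- Midline fitting may be failing on every frame. Check that the mask shows one solid worm, and compare the threshold, pixel scale and length limits with your old values. A reset can leave worms trackable while their midlines are rejected.
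- The posture component may be broken or missing. Look for errors in the log, and reinstall if it fails to load.

If the overlay returns but the zeros remain, export the individual segment angles or midline coordinates. Sensible values there put the fault in the curvature calculation or export, and you can calculate bending from them in the meantime.

If none of this works, the quickest way back is to run the previous version on your copied data. Send support both version numbers, the log, your settings and one short clip with its old and new exports.

Before processing everything again, confirm that one video reproduces its earlier curvature values. Mark all the zeros exported since the update as missing so that they don't end up in any averages.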